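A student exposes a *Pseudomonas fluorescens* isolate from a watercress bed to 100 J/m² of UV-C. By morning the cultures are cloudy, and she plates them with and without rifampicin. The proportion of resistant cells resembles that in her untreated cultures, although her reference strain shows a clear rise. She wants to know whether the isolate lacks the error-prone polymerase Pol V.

Resistant colonies descend from cells that survived irradiation, and overnight growth hides how many died.

**Is Pol V missing?**
She cannot tell. Too much UV can mask strong induction, probably by killing would-be mutants. Even strains with several Pol V operons can be sensitive.

**Doesn't the reference validate her negative?**
No. It may tolerate an exposure that overwhelms her isolate.

**What should she do?**
She should call the result inconclusive, retest at 0, 2, 5, 10, 20 and 100 J/m², measure survival immediately, and compare each mutant frequency with the untreated one.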